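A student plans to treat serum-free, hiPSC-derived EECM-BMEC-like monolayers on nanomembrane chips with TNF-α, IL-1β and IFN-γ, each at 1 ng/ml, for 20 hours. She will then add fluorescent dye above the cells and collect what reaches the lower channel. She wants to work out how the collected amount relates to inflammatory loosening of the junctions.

Dye crosses both covered and bare membrane. If a fraction f is bare, measured permeability is approximately (1 − f)·Pcovered + f·Pbare. Because Pbare is much larger, the signal describes junctions only when f is near zero.

Her dose threatens that condition. Roughly 10 pg/ml each activates these cells, 25 disrupts most barriers, and 50 to 100 already causes cell loss. It follows that she should titrate upward from 1 pg/ml and verify coverage across the live membrane before interpreting dye passage. Doing so also checks these thresholds, which come from one line.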